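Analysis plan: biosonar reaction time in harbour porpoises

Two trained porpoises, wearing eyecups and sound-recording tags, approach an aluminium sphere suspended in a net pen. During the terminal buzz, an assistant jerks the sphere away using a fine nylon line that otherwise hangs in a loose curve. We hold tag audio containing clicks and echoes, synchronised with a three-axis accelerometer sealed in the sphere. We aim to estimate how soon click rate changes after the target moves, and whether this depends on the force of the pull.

Time zero will be the moment when target range stops falling and starts rising in the porpoise's own echoes. Accelerometer onset is unsuitable because the line first tightens and turns the sphere, which barely alters the echo. This can take around 100 ms, enough to double the apparent latency.

We will filter the audio to 100–250 kHz and plot the Hilbert envelope after each click as an echogram column, with range = sound speed × delay / 2. We will mark the apex of the target's V-shaped trace, excluding gradual or obscured turns.

Latency will be the first 50 ms bin after the apex in which the proportion of lengthening inter-click intervals exceeds chance. Chance will come from 1,000 random pairings that apply one trial's buzz-start-to-apex delay to another's buzz. Pull strength will be root-mean-square acceleration, with gravity removed, over the 500 ms following the first transient.

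Because we only infer that the animals miss the early motion, we will measure the accelerometer's lead and check that echo level and slope hold steady throughout it.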